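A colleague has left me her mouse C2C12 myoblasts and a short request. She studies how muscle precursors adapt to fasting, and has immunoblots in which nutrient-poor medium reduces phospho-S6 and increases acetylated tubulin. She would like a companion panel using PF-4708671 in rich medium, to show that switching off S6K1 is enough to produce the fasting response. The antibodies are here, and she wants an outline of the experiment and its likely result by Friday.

Does "switching off" mean the same thing in her two panels? I'll go through four properties. The amount of S6K1 probably changes little in a few hours. Activity drops either way. Phosphorylation is where they split, because fasting clears Thr389 while this inhibitor causes phosphate to build up there. Location may split too, as the hyperphosphorylated kinase is said to prefer the nucleus.

So I can't promise her a copy of fasting. My next instinct is to predict a flat line, since an inhibited protein could still act as a binding partner. But that assumes it stays in the right form and place. If the dephosphorylated, cytoplasmic form is what helps acetylation, the inhibitor will deplete it. My forecast is less acetylated tubulin, increasingly so with higher doses and longer treatment.

The basis for that is thin and comes from human cancer cells, so I'll offer no number and test it in hers.

One set of dishes will get graded doses for around three hours. Another will get around 10 µM with staggered harvests. I need solvent partners for both, plus her nutrient-poor medium on its own. From every extract I want three pairs of bands: phospho-Thr389 with S6K1, phospho-S6 with S6, and acetylated tubulin with α-tubulin. The plotted value will be the treated tubulin ratio over the solvent tubulin ratio.

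If I'm right, the inhibitor lanes will lose phospho-S6 and acetylation while Thr389 brightens, and I mustn't mistake that brightening for failed inhibition. The fasted lanes should lose both phosphates and gain acetylation. I'll also deplete and restore S6K1 for comparison, watching for S6K2 filling in.

Even then, lost catalysis or a stray target could be responsible. I'll propose treating S6K1-deficient myoblasts, blotting nuclear and cytoplasmic fractions, and adding back kinase-dead, non-phosphorylatable and phosphomimetic versions. Friday's outline will say that this compound alone cannot answer her question.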